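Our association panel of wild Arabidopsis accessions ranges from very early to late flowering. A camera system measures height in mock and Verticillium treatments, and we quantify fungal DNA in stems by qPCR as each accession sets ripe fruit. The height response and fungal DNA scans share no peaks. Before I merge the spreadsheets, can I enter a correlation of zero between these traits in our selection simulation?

Zero is an unsafe default, because both traits may track how fast an accession develops, even without shared peaks.

Extract days to maturity, D, from the images of mock plants, since infection alters timing. Let H be mean inoculated height over mean mock height, and let C be fungal DNA. The correlation expected through development is r(H,D) × r(C,D). If late accessions keep less height and contain less fungus, two negatives give a positive product. Two moderate correlations yield roughly +0.3, so the best-looking accessions would tend to carry more fungus.

After merging, calculate the remainder as [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], and bootstrap accessions, keeping close relatives together. Put the unadjusted r(H,C) in the simulation if selection will ignore maturity, because that is the association selection will encounter.

Support for a positive sign is limited and rests on fungal outgrowth on agar. It may be weaker with DNA, so estimate both developmental correlations in your panel, separately for each season.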